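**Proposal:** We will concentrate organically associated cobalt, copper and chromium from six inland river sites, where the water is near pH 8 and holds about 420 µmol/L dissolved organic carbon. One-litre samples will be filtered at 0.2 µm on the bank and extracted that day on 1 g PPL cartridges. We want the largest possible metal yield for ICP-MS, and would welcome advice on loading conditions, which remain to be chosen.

**Review:** A panel might ask about metal from suspended clay, but filtering on site answers that.

My concern is that the analysis sees only what survives collection. If the part left behind is rich in the target, a failure of recovery passes for scarcity in nature. In crabs, one molting hormone is concentrated in small regions of a storage organ, and losing these during dissection makes a full store look nearly empty.

Here the easily lost part is the charged organic matter, which at pH 8 includes most ligands. Loading the water unaltered would seem the gentlest choice, yet it would send these to waste with their metals, and might persuade you that there is almost no chromium to extract.

Please specify loading at pH 2. Acid does break some complexes, but in fresh water the balance is known to favour it, because protonation raises carbon retention about fourfold. Copper per unit carbon halves, so its yield still doubles, while cobalt rises about fourfold and chromium tens of times. Adjust the filtrate with trace-metal-grade HCl, condition with methanol and then 0.01 M HCl, and load slowly. Rinse with the same dilute acid, dry under nitrogen, and elute with at least 5 mL of methanol. Call the result metal extractable by PPL at pH 2.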